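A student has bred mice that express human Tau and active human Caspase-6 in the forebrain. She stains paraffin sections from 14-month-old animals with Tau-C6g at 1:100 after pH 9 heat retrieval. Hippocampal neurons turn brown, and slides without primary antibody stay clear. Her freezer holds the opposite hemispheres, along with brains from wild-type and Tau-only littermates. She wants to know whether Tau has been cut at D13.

Test the frozen tissue by denaturing western blot, with Caspase-6-digested recombinant human Tau as the standard.

**1. Why are her slides insufficient?**

Under these conditions Tau-C6g also stains wild-type mouse brain, which lacks its epitope. An unidentified target could therefore explain all the colour. Omitting the primary antibody checks only the detection reagents.

**2. What would count as cleavage on the blot?**

She should use a dilution that detects digested but not intact recombinant Tau, and load about 20 µg of each lysate. A positive sample has a Tau-sized band that is missing from both wild-type brain and undigested Tau. To credit Caspase-6, she also needs more signal than in Tau-only littermates.

**3. Would an empty lane rule cleavage out?**

No, because Tau-C6g can recognize the standard yet miss cleaved Tau from brain, and its ability to detect cleavage in vivo is unproven. She can check by digesting brain-derived human Tau with Caspase-6 and running it alongside. A negative is inconclusive, especially if that lane is empty too.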